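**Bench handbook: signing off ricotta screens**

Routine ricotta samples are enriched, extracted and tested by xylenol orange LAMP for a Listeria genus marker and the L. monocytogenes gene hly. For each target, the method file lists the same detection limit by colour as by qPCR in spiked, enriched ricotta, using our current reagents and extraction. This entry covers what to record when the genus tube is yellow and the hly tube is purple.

An indicator dye registers amplification only once enough acid has accumulated. Food extract can leave one primer set short of that threshold, which is why negatives need confirming when a target is weak or untested in the food concerned. Both of our targets match qPCR in ricotta itself, so read the colours as they stand.

1. Check that the positive control is yellow and the blank is purple, because a failed control invalidates the run.
2. Check that the worksheet shows the standard incubation time and extract volume, because the listed limits apply to those conditions.
3. Record "Listeria species presumptively detected; L. monocytogenes not detected in the test portion". No extra gel or qPCR is required, since the hly colour readout is already established for this product.
4. Notify the quality manager and begin the usual follow-up of the genus result, because any Listeria can indicate a hygiene problem.
5. Discard the tubes unopened, since escaped product can cause false positives in later runs.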